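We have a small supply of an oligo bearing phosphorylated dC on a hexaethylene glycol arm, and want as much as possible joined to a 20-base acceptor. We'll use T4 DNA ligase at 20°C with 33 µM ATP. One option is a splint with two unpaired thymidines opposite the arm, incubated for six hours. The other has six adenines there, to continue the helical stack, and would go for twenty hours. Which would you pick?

Your designs differ in how far apart they set two ends, one of which is on a short lead. Order in the intervening strand helps only if the resulting distance suits the lead. Beyond that, stiffness probably works against you, because the strand can't easily bow out to let the ends approach. That explanation rests on yields and geometry, with no structure to confirm it.

Your arm typically spans about 19 Å, and is 24.5 Å when fully extended. Six stacked adenines call for about 29 Å. The longer incubation won't rescue them: expect only about a tenth of your scarce oligo to be joined after twenty hours.

Take the two thymidines. Splint bases opposite a tether need to fit its reach or else loop out, and two bases, at 18.6 Å, fit almost exactly. Composition matters greatly once the spacer is overlong, with six thymidines beating six adenines about fortyfold over six hours, but the short spacer beats both.

Set up 3.3 µM substrate with 4 µM ligase and 1.25 equivalents each of splint and acceptor, and don't raise the ATP. Check a small sample on a denaturing gel at six hours, when about 90% should be product.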